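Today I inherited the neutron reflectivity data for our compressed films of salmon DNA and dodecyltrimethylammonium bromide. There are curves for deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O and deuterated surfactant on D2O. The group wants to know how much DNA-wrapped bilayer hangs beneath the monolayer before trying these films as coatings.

I can't assume one coverage, because isotopic composition may change what assembles underneath. Even two agreeing curves won't predict the third. I'll share the chains, headgroups, bound DNA and all thicknesses, then simulate and fit the fractions of bilayer and its attached DNA per contrast, allowing zero. For deuterated surfactant on D2O, I'll start with both removed. The effect isn't established for DNA, so I'll keep separate values only if they clearly beat a fully shared fit. A zero will mean "none resolved", since deuterated bilayer barely shows against D2O.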